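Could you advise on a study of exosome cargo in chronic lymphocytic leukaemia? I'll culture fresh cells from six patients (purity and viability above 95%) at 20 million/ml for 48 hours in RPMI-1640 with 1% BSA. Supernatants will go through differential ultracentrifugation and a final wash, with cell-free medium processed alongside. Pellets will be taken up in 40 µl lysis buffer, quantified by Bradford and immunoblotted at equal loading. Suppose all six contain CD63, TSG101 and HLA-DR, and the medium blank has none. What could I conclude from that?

My first thought is what else could reach these pellets. Some CLL cells will die over 48 hours, whatever their starting viability, and could release endoplasmic reticulum or plasma membrane fragments. The clearing spins should remove most apoptotic bodies and large debris, though some small fragments will remain. To overturn the reading, those would have to supply most of the marker signal. I find that unlikely for CD63 and TSG101 together, since both are associated with endosomal vesicles and endoplasmic reticulum is a poor source of either. HLA-DR is an expected component of B-cell exosomes, but it is also abundant on the cell surface, so shed membrane could contribute.

I also wonder about residual BSA inflating the Bradford reading. It could distort comparisons between patients, but it cannot create these bands, and the blank excludes the medium as their source.

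I would conclude that cells from all six patients release material with the marker profile of exosome-containing small extracellular vesicles, and that these preparations contain HLA-DR. I would call them exosome-enriched, since the blots do not establish purity or place all three proteins on one vesicle. Before assigning new cargo specifically to exosomes, I would add harvest viability, a calnexin blot and a density gradient.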